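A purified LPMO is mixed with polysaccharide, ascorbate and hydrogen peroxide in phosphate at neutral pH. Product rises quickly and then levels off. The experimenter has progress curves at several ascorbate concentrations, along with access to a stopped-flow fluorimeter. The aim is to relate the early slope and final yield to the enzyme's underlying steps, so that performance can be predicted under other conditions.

Separate reduction, turnover and survival, and measure each in both phosphate and matched MOPS, because a single yield cannot distinguish them.

Only Cu(I) enzyme cleaves with peroxide. Let v be turnover per enzyme and n the cleavages per reduction, typically around twenty. Sustaining v requires v/n reductions per second, while oxidized enzyme is reduced at k_red × [ascorbate]. Reduction is therefore roughly nonlimiting when

k_red × [ascorbate] ≫ v/n.

Obtain k_red by anaerobic stopped-flow fluorescence, as the slope of the observed rate constant against ascorbate concentration. Take v from initial slopes.

Phosphate can lower k_red about tenfold. A thousandfold margin then becomes a hundredfold and nothing shows, whereas a twofold margin disappears. Scarce ascorbate shrinks the left side, and scarce substrate lowers n by letting peroxide reoxidize copper.

Final yield also depends on lifetime, which phosphate can shorten even when v is unchanged. Compare plateaus, adding enzyme where peroxide remains. Renewed consumption indicates inactivation.

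No single correction factor follows. Few enzymes have been examined, and the substrate and reductant dependence is inferred for phosphate, so vary both yourself.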